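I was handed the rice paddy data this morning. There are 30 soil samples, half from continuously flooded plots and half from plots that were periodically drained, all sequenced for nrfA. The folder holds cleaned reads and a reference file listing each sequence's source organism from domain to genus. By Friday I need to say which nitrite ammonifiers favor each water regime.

I need to fix those labels first. Because nrfA clades cut across phyla, ordinary lineages would scatter the classifier's votes and strand many OTUs at Bacteria. I will assign each reference copy to a clade using a protein tree, then prefix every rank: `CladeX_Bacteria;CladeX_Phylum;` and onward to genus. That lets a clade collect votes even when its host is uncertain. I will classify OptiClust OTUs, since greedy clustering could blur the drainage effect, and report clade plus deepest supported taxon. The accuracy is unproven, so I will test held-out references.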